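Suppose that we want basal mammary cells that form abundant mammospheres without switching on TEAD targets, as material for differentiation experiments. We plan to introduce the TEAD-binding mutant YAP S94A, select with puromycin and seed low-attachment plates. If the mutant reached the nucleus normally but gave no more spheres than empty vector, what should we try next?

The design counts on a substitution removing one ability and sparing the rest. Functions packed into the same stretch of protein often fail together, making the targeted one seem indispensable. Replacing phosphorylation sites with alanine, for example, can loosen binding at neighbouring motifs, probably because the partner touches those residues too.

Here we would blame lost TEAD binding, decide that spheres cannot be had without TEAD, and abandon a reasonable project. Normal nuclear entry says nothing about which other contacts survive.

S94A in fact also weakens association with serum response factor, which the sphere response needs. Depleting TEAD itself increases both spheres and IL6 in such cells. The next attempt should therefore use wild-type YAP with stable shRNA against the expressed TEADs, such as TEAD1, TEAD3 and TEAD4 together. Include control shRNA, and an empty-vector culture for each background. Check that CYR61 and ANKRD1 fall, then subtract the matching vector count to see whether YAP's sphere gain survives before scaling up.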